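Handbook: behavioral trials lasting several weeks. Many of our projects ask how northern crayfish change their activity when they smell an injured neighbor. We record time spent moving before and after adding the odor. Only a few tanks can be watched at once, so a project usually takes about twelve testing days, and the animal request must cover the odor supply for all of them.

Twelve days is far longer than the few hours that fresh cue reportedly lasts. Killing a donor daily would confound donor with day and cost twelve animals. Three suffice, because frozen wound rinse stays active for about a month.

1. Chill three donors, including both sexes, for ten minutes and kill by midline splitting. Avoid anesthetics, which could contaminate the rinse.
2. Cut across both claw palms and three abdominal joints. Flush each cut face with 10 mL of water, collecting 100 mL per donor.
3. Filter and pool, so every day receives the same mixture.
4. Immediately freeze daily aliquots and spares at −20°C. Separate tubes avoid refreezing, which is untested.
5. Thaw one daily and dilute tenfold, since undiluted rinse is needlessly strong. Deliver 20 mL per 10 L within 3.5 hours, then discard leftovers.
6. Check your batch against water, because results differ among labs. Active cue reduces movement more than water does. Repeat these controls throughout to reveal fading.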